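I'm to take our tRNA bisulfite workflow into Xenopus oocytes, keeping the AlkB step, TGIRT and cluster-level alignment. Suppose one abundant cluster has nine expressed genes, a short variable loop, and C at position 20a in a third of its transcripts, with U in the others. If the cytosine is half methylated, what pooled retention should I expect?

Half of a third is about 17%, but that arithmetic assigns most of the mixture a signal of zero without testing it. Any constituent that can be mistaken for the target adds to the total, and an abundant one can outweigh the real thing.

Here that constituent would be U20a. Modified uridines in this part of the D-loop, probably acp3U, can survive AlkB and read as C after TGIRT. I don't know whether this frog tRNA has one. If it does, I'll see more than 17% and overestimate methylation.

So I expect roughly 17% plus two-thirds of the U-to-C error rate, since U-encoding members may contribute retained C themselves. I'll measure that rate in an AlkB-only library, recognising members by bases other than 20a. I'll call m5C only if retention clearly exceeds the uridine contribution or holds in independently assigned C-encoding reads, and I'll subtract that contribution before scaling pooled retention.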